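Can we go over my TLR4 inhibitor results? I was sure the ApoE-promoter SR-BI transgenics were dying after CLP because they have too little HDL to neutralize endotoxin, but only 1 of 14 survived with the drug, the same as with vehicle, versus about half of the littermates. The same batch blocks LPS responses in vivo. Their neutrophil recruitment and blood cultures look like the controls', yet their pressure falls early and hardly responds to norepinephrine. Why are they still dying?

My best bet is adrenal insufficiency. Hepatic SR-BI overexpression strips out the HDL that mouse adrenals need to make corticosterone, and early, norepinephrine-resistant shock with normal bacterial control fits that well. The inhibitor result argues against endotoxin as the main driver, provided dosing covered the illness.

I'd work through it in this order:

1. Measure corticosterone, ACTH and glucose at baseline and about 4 and 24 hours after CLP, using banked plasma if you have it. A smaller corticosterone rise than in littermates, with high ACTH, is the telling result, as resting levels may be normal. Bleed quickly and at matched times of day.
2. In unoperated mice, measure corticosterone an hour after cosyntropin and stain frozen adrenals with Oil Red O. Expect a weak response and almost no lipid.
3. Try steroid replacement against vehicle in both genotypes with identical fluids. Give 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate subcutaneously right after surgery, in 20 mL/kg saline with 3% DMSO, then half doses daily for four days. Glucocorticoid alone may suffice, but needs its own arm. Allow at least 17 per group, and avoid etomidate, which blocks steroid synthesis. Better pressor response and survival than in vehicle-treated transgenics would support the case. A smaller gap between genotypes isn't enough, because steroids can harm septic littermates.
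4. If adrenal function is normal, check plasma nitrate and nitrite for excess nitric oxide, and use echocardiography to look for pump failure.

I wouldn't start with HDL infusion, because these livers will clear it rapidly and a negative result would tell you little.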